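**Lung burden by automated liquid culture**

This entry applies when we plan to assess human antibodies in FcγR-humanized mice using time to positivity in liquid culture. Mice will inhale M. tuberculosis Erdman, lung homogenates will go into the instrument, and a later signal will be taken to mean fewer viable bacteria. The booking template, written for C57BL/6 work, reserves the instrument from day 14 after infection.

The usual course is to accept the template, but that assumes both mouse strains reach the same burden by day 14. Untreated humanized mice have lower lung colony counts then, catching up by week four. That effect is known from plating, so start with the schedule that works for plates and verify the liquid readout.

1. Move the harvest and booking to about day 21. Lung protection is measurable then, whereas sparse day 14 controls could push treated samples toward the instrument's detection limit.
2. Use an aerosol of about 18 colony-forming units, with 50 μg of antibody intraperitoneally on days −1 and +10. These are the conditions under which the later date works.
3. Include humanized mice given an isotype control, so that a host difference cannot pass for protection.
4. Run a dilution series of control homogenate, because detection times need calibrating against bacterial numbers.
5. Plate part of every homogenate in the first run to confirm that the readouts agree. If they disagree, judge protection from the plates.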